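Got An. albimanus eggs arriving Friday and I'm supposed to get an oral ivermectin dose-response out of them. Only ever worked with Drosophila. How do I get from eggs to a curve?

Rear them to adults, feed females ivermectin in blood through a membrane, and count deaths. Allow about four weeks, and arrange blood, a feeder and containment approval now.

Float the eggs on Friday in dechlorinated water, since they don't survive drying. Keep them at 27 C with a 12 hour light cycle. Thin larvae to about 200 per litre in shallow trays and give ground fish food daily, sparingly, because fouled water kills them. Pupae appear after seven to ten days. Move them daily into cages at 75% humidity with 10% sucrose.

Starve females aged three to five days for about six hours, then offer defibrinated blood at 37 C for 30 minutes, 50 per cup. A Hemotek is easiest, but a water-jacketed glass feeder with Parafilm works. Make sure the donor animals haven't been dewormed recently.

An. albimanus is relatively tolerant of ivermectin, so start wide, with vehicle, 10, 30, 100, 300, 1,000 and 3,000 ng/mL, all at 0.1% DMSO. Aspirate out unfed females, restore sugar and count deaths daily for seven days. Fit mortality against log concentration, repeating if controls lose over 20%, then narrow the range for three independent cohorts.

Keep a separate cage on untreated blood to lay eggs for those repeats.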